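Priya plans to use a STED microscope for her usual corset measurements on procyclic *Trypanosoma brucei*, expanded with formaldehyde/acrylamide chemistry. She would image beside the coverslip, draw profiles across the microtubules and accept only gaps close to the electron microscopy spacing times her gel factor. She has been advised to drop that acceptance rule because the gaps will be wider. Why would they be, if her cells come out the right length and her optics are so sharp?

The advice is right. In these cells, lateral corset spacing is about a quarter wider than her calculation predicts, while cell length and axoneme diameter scale with the gel. Sharper optics will show the same spacing, and her rule could reject the genuine gaps.

The reason is unsettled. A likely explanation is that structures of different composition expand by different amounts. It is also possible that the electron microscopy value is too low, or that the corset spreads where cells flatten on glass. Measuring directly gives the expanded spacing under all three explanations.

Priya should record her gel factor and average-project about ten patches parallel to the focal plane. She should then survey each complete Fourier spectrum, pick the strongest periodic band and invert its frequency to obtain the period. Separate inverse transforms should show most of the microtubule pattern in that band and little in the rest.

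My recommendation is to rebuild her acceptance range around the measured period and publish the gaps in expanded nanometres, with the gel factor stated.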